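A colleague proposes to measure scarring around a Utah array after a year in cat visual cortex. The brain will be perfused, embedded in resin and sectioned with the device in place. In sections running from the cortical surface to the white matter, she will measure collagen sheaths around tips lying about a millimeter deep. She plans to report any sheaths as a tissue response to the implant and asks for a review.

Her interpretation is sound. Collagen on electrode tips becomes ambiguous when an array is examined after being pulled out. Utah arrays removed from human cortex can bear native pia on their tips, and with the surrounding anatomy gone, collagen signal cannot separate that membrane from scar. That is when vessels in the covering need to be compared with a photograph taken before implantation.

Here the array stays in the brain through sectioning. The tips she measures have not traveled back through the pia, and each section shows them deep in cortex with the pia lying separately at the surface. Normal cortex has little fibrillar collagen away from its blood vessels, so a sheath shaped around a buried tip is a response to the implant, whichever cells laid it down. Matching surface vessels would not alter that reading.

She should use the same imaging settings throughout, note the depth of each tip and take cortex away from the array as her baseline. The study can proceed as written, with the sheaths reported as a tissue response.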